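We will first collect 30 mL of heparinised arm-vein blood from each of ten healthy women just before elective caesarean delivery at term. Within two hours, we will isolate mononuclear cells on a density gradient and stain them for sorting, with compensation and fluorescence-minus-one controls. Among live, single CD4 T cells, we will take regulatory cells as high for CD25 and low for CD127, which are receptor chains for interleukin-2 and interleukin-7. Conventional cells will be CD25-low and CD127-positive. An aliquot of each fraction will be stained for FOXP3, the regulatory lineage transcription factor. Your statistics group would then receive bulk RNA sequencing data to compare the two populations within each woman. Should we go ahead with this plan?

Thirty millilitres of blood should give you roughly 30 million mononuclear cells, perhaps somewhat fewer at term. If about a third are CD4 T cells and around 5% of those are regulatory, you start with up to half a million of the rarer population. Even losing well over half during sorting leaves plenty for both FOXP3 staining and bulk sequencing, so the smaller fraction need not produce poorer libraries.

The next question is whether the gate captures the right cells. Recently activated conventional cells can raise CD25 and lower CD127, which makes them resemble regulatory cells. That matters most in inflamed tissue or stimulated cultures, whereas you are sampling peripheral blood from healthy women before labour or surgery. There, this surface pattern tracks FOXP3 well, and your stained aliquots will show how enriched each fraction is. A few misplaced cells would slightly shrink the differences without erasing them.

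Handling can alter transcription, and heparin can inhibit the enzymes used to make libraries. However, both populations share the same tube, delay, gradient and staining, so general handling effects largely cancel within each woman, and two hours is short enough to limit any unequal response. Heparin is diluted away through washing, sorting and RNA purification. The regulatory fraction will probably contain more memory cells than the conventional one, but that is a real feature of the populations you have set out to compare.

As for numbers, pairing removes much of the variation due to genetics, age and hormonal state. Ten pairs may miss subtle changes, but the main differences between these cell types are severalfold and consistent between people, so they should comfortably survive correction for testing thousands of genes.

I see nothing here that is likely to distort your comparison, and I am confident that you can proceed with the plan as written.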